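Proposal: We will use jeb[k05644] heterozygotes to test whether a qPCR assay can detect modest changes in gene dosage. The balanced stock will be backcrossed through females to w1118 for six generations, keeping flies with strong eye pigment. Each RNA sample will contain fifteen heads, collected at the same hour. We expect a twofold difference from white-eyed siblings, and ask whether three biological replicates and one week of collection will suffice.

Review: The replicate calculation assumes a known standard, yet the standard will be made by selecting on an indirect sign of its genotype. If that sign has a second source on the same chromosome, breeding can separate the two and retain the more striking one. Replication then gives an increasingly precise measurement of the wrong material.

Strong pigment favours exactly that outcome in this stock, where a second insertion gives red eyes and the jeb insertion gives orange. Both are homozygous lethal. The red derivative has about a third more jeb mRNA, so you could see a change in the opposite direction and reject a sound assay.

Please schedule line identification ahead of any collection. Inspect age-matched females in each generation, establish every shade separately, and genotype the founders after they reproduce. Select by a product crossing the transposon–jeb junction, with internal and genomic reactions as controls. Leave time for extra generations, since positive flies may carry both elements, and collect heads only when the line gives one pigmented shade and has been genotyped again.

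Then revise the expected effect. Genuine heterozygotes lose only about a quarter of the transcript, which is roughly 0.4 cycles rather than the full cycle you assume. Budget for about six biological replicates per genotype, and confirm the size of the difference in heads.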